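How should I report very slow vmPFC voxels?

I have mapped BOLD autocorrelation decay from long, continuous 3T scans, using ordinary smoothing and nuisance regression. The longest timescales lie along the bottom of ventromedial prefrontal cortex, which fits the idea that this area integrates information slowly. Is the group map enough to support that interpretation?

Not yet. Dropout near the sinuses might seem likely to add white noise and shorten autocorrelation, but in smoothed data it can act like slow noise and mimic long timescales. Reports differ, so check by plotting voxel decay time against temporal signal-to-noise ratio (tSNR), the pre-denoising mean divided by the temporal standard deviation. Regress tSNR out of your map, do the same separately for an independent acquisition, ideally from another scanner, and correlate the residuals. Interpret only what replicates, bearing in mind that anatomical artifacts can replicate too.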